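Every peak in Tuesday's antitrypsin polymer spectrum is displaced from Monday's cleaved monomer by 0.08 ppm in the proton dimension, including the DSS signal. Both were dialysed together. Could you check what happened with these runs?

This is almost certainly a referencing offset. DSS moved by the same 0.08 ppm as the protein, so the displacement says nothing about a structural difference. I can't see the run files here, but you can correct it without reacquiring.

1. Set the DSS methyl singlet to 0.00 ppm in each spectrum and overlay them again. For 2D data, also recalculate the carbon or nitrogen reference indirectly from DSS.
2. Compare the stored referencing values (SR in TopSpin) in the original datasets. The likeliest explanation is that one was calibrated and the other kept a default or inherited value. At 600 MHz, you would be looking for a 48 Hz difference.
3. If those match, compare the lock solvent settings and check that both runs were locked.
4. Check the recorded temperatures. The lock follows water, which moves about 0.01 ppm per degree, so a difference of roughly 7 or 8 degrees would give this offset. That is the one finding that would justify rerunning, because temperature also changes linewidths and some protein shifts.

Dialysing the samples together makes a buffer mismatch unlikely. If the temperatures agree and the peaks overlay after correction, carry on with your comparison, expecting broader lines from the polymer. Remember to regenerate any peak lists exported before the correction.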